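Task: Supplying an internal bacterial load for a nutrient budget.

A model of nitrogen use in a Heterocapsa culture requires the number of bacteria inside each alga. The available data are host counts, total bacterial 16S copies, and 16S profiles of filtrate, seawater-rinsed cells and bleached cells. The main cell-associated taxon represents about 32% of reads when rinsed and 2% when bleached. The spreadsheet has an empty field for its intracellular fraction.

Reads from bleached cells come from whatever DNA survives the wash, expressed as shares of the surviving total. The wash depletes surface dwellers, but it can also remove an endosymbiont's extracellular stage and might damage DNA inside the host. Entering 2 ÷ 32 could therefore badly misstate the internal load. That damage is unconfirmed and the evidence is scant, so no correction is available.

1. Mark the taxon as closely associated with unresolved location, and keep both percentages in the notes.
2. On rinsed cells, measure taxon copies by digital PCR and the fraction of positive algae by fluorescence in situ hybridization (FISH) with flow cytometry.
3. Compute bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). Multiply by the fraction positive to average over all algae. Both values include attached bacteria.
4. Obtain the intracellular fraction by counting internal and wall-bound FISH signals in orthogonal confocal views of many cells, alongside an antisense control.

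Pending images, run the budget with intracellular fractions from zero to one and report the range.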